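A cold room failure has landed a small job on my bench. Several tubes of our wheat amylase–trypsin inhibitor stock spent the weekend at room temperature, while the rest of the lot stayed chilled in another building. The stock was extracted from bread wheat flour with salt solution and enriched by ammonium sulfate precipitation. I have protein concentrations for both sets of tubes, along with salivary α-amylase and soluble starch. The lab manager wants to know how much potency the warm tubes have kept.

Will amylase give me a baseline? That would be doubtful with a single recombinant subunit. CM3 from human cells and 0.19, CM1 and CM3 from Pichia can leave both amylase and trypsin uninhibited, and for human-cell CM3 I would start with α-glucosidase. Our stock came from flour, however. It contains the native inhibitor mixture, so ordinary amylase inhibition is the right measurement.

I will dilute the warm and chilled stocks across the same protein concentrations in matched buffer, preincubate them with amylase, and add starch. I will stop the reactions while product formation is still linear and measure reducing sugar with dinitrosalicylic acid. Each dilution gets a no-enzyme blank, because flour extracts can bring their own sugars and starch-degrading activity.

From the corrected rates, inhibition is 1 − (rate with extract / rate with buffer). I will fit both curves and report percent potency retained as 100 × IC50(chilled) / IC50(warm). Running replicate tubes on the same day will show whether any difference exceeds the assay's scatter.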